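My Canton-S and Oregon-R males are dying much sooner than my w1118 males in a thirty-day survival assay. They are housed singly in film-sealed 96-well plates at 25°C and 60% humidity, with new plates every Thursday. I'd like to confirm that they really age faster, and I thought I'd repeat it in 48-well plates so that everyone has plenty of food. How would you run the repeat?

Keep the 96-well format and move all three strains to new plates each Monday, Wednesday and Friday. Moisture builds up as droplets under film and probably causes accidental deaths, which some strains escape better than others. Extra well space won't prevent those losses and could add to them among older males.

If the wild types close the gap with frequent changes, doubt the ageing interpretation. Look for wet or stuck bodies, since the mechanism remains unconfirmed, and include standard vials, because better survival in plates may still fall short of full lifespan.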